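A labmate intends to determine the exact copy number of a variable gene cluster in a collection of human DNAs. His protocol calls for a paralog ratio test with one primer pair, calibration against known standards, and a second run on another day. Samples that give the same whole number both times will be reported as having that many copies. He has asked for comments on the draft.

Both runs use the same two primer sites. A variant at either can hide one copy, giving a reproducible, confident count that is one short. This is documented for one beta-defensin assay in Europeans, and other primers cannot be taken as exempt.

He should replace the second run with multiplex ligation-dependent probe amplification, using several probes in the cluster, single-copy reference probes and known-copy standards. Calls lacking that confirmation should read like "3 detected, 4 not excluded". With those changes, I would approve the draft.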